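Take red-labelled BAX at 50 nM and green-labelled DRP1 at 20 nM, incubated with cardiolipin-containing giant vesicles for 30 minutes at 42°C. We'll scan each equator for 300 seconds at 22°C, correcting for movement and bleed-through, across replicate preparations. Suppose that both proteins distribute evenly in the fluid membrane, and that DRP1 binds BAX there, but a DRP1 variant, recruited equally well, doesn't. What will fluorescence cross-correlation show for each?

If this experiment misled me despite good controls, I would look for something that makes red and green fluctuate together without the proteins touching. My first thought is that recruitment concentrates both in the same thin membrane. But cross-correlation measures coincident fluctuations, and independently diffusing molecules enter and leave the focus independently, however bright the membrane becomes. Higher density lowers the autocorrelation amplitudes without creating a shared signal. Crowding would matter only if it coupled the proteins' motion, which is unlikely in an evenly labelled fluid membrane, and the equally recruited variant would expose it.

The step that movement and bleed-through corrections cannot see is the cooling from 42°C to 22°C. If that produced lipid domains, or if the proteins generated buds, both colours could travel together without binding. The variant might even miss this if it remodelled membranes differently. However, such carriers would have to hold a substantial share of both labels, and would tend to appear as patches or slow, bright bursts. With both proteins evenly distributed in a fluid membrane, I have little reason to expect them.

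Could I instead miss real binding? Incomplete labelling, unbound protein and imperfect overlap of the detection volumes all reduce the measured cross-correlation. They would have to be severe to erase it, and ordinarily they just keep it below the theoretical maximum.

I therefore expect BAX with normal DRP1 to give a clearly positive cross-correlation curve, decaying on the timescale of the complexes' membrane diffusion. BAX with the variant should give an essentially flat curve near zero after correction, although both channels will still show membrane fluorescence and their own autocorrelation curves. That contrast would support specific association in the membrane, with the size of the positive signal depending on the bound fraction and stoichiometry.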